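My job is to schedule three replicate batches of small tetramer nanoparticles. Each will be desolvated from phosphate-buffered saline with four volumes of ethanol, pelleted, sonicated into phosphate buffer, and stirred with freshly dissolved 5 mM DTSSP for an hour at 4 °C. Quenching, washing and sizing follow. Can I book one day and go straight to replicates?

Hydrolysis of the stock over a long day needn't concern me, since each batch gets fresh reagent. I do pause at combining aggregation with covalent fixation, because a linker that acts during assembly probably preserves contacts that would otherwise break. DTSSP present as ethanol goes in can enlarge particles dose by dose, and that would call for calibration batches.

But it has to be there during assembly, and ours arrives after the particles have been collected and returned to buffer. This is already the recommended order for the smallest particles.

I'll book the day and stagger the three batches, with no extra dose series. Each gets its crosslinker-free desolvation, its hour of aqueous fixation and 15 minutes in 30 mM Tris, before washing and sizing.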